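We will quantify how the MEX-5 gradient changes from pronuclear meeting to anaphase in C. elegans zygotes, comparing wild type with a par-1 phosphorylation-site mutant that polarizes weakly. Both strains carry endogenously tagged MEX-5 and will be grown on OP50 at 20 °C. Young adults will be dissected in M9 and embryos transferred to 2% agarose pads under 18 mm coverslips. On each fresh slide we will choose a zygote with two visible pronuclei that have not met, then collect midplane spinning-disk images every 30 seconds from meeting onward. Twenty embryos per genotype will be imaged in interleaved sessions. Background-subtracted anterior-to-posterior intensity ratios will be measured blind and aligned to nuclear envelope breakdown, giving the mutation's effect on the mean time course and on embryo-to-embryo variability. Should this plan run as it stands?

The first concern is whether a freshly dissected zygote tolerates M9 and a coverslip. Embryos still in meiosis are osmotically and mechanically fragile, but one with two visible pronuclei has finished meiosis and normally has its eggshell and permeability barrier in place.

That deals with the buffer, but an eggshell does not stop an embryo from being flattened. Would all the chosen embryos have the same history under the coverslip? One mounted just as its pronuclei appear does most of its polarizing while compressed, whereas one mounted shortly before meeting has done it inside the mother. Both pass the rule, and aligning their movies to nuclear envelope breakdown hides the difference without undoing it. This matters when variability is itself an outcome.

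Whether that history affects MEX-5 cannot be settled by thought. It has been found experimentally that wild type generally tolerates early compression, while a weakly polarizing par-1 mutant can become variable. This has not been established across alleles, but it means that identical mounting is no guarantee of a fair comparison.

The plan should not run unchanged. For both strains, the twenty embryos should be ones whose pronuclei are already migrating, but have not met, when the coverslip goes on. That should be judged immediately and before viewing fluorescence, and a slide with only younger zygotes should be replaced by a fresh dissection. Recording pronuclear separation at mounting allows a check that mutant spread no longer depends on how early compression began.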